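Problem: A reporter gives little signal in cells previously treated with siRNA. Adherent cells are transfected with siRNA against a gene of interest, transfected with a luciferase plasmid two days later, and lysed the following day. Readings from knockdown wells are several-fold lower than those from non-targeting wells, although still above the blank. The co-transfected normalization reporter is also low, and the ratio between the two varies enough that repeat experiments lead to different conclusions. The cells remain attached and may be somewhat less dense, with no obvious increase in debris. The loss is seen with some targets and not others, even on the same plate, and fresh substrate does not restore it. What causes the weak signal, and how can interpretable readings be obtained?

Most likely, those knockdowns slow proliferation, so less plasmid reaches the nucleus, which it enters largely during mitosis. Fewer cells or reduced translation would also lower both reporters, making the ratio noisy.

1. Count cells and transfect GFP in parallel. Fewer positive cells suggests poor delivery, while uniformly dim cells suggest reduced expression, which puromycin labeling can check.
2. Deliver plasmid before or with the siRNA and read at 48 hours, confirming knockdown. Better still, use a stable reporter line normalized to cell number.
3. Adjust seeding to match densities, and lyse in less buffer to keep both signals at least tenfold above blank.
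4. Repeat with a second siRNA at 5 to 10 nM to check for off-target toxicity.

If both reporters remain low, measure endogenous pathway transcripts by qPCR.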